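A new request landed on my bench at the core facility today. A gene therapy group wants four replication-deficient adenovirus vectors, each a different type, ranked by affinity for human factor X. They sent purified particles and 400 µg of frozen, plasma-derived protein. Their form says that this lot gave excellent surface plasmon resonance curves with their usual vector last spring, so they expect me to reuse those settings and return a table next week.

Last spring's curves vouch for the lot on just one vector. It could still hold a little active factor Xa, which troubles some adenovirus types while leaving others alone. I might then hand over a reproducible ranking that partly reflects sensitivity to a contaminant.

So my first job is to inactivate Xa in the protein destined for all four. I will give it half an hour on ice with 125 µM GGACK. That blocks the protease's active site irreversibly and should preserve binding, since factor X contacts hexon through its separate Gla domain. Cold dialysis against calcium-containing assay buffer will clear the spare inhibitor. Then I will read A280, taking 1.16 over 1 cm as 17 µM.

I want lightly loaded surfaces, a flow of 50 µL/min, and four or more concentrations around each KD.

I should tell the group that this is bench experience without comparative data, and that capsid cleavage is only a suspected explanation. I will reserve a mock-treated portion to test alongside the inhibited one, each on unused surfaces.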